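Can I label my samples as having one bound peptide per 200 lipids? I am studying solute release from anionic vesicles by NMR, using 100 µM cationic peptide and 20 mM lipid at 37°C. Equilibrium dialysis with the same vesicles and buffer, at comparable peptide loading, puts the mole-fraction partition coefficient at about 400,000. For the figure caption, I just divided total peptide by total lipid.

Hastily discounting your ratio for unbound peptide would understate the loading, because 1:200 is right. Trouble arises at dilute lipid, where much peptide can remain free and a coefficient inferred from leakage may exaggerate binding. Yours comes from dialysis, and your lipid is concentrated.

Divide the water concentration, 55.3 M, by your coefficient to get about 0.14 mM. The bound fraction is then 20/(20 + 0.14), or roughly 99%. Even a severalfold smaller coefficient would leave nearly everything bound. Keep total peptide over lipid in your caption.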